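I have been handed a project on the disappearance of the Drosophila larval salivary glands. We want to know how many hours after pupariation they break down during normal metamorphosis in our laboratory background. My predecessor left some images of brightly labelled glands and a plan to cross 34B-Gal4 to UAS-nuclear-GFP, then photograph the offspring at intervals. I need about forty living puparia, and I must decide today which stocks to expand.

My first concern is whether these offspring will live long enough. I remember that 34B-Gal4 has given no surviving larvae when crossed to UAS-hid. The likely explanation is that the driver also switches on the killing gene somewhere essential. If I had to destroy the glands early, I would choose GawB-derived hsp70-Gal4, omit heat shock, stay below 30°C and feed wet yeast paste.

But my cross expresses only GFP. The glands will disappear on their own schedule, and a harmless marker in some other tissue should not threaten survival. I have no reason to replace the driver, so I will expand the two stocks in the plan.

I will rear the offspring on our usual food at 25°C and check that their glands are bright. Then I will pick white prepupae, record that moment as time zero, and image them in a humid chamber with gentle illumination. I will recognise the glands by shape and position, and dissect a few spare animals to check that the changing signal really tracks tissue breakdown.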